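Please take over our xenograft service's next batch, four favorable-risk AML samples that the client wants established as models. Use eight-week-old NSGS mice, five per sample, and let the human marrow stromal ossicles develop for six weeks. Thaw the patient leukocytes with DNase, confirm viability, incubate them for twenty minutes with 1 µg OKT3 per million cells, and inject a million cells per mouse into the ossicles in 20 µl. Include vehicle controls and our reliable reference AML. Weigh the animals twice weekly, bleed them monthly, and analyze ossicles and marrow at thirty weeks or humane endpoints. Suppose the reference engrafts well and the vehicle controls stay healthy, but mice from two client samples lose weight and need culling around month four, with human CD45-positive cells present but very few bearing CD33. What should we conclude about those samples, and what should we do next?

Human CD45 tells me that human blood cells grew, but with so little CD33 I cannot call them AML. The healthy vehicle mice argue against ossicle or husbandry problems, and the reference shows that the system supports leukemia. Neither controls for the lymphocytes in each patient's vial.

If T cells make up 1 to 10% of those leukocytes, each mouse received ten to a hundred thousand. A microgram of OKT3 is about four trillion molecules, hundreds of times their binding sites, so underdosing seems unlikely. But coating does not itself kill them, and clearance from an ossicle may be incomplete, although laboratories' results differ on whether this route lets T cells escape OKT3. Even a few hundred survivors need only about fifteen doublings to reach ten million, which four months easily allows. Graft-versus-host disease would then explain the weight loss.

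Successful T-cell removal carries its own risk, because it frees EBV-infected B cells from control. Ten thousand B cells, with perhaps one to fifty infected per million, would seed only some mice. That makes it my second choice if whole groups fell ill, although a higher viral burden could close the gap and the timing fits. NSGS mice can also develop human macrophage or mast cell overgrowth, but that should carry CD33. CD33-low leukemia remains possible, though it would be surprising in two samples unless their diagnostic profiles already showed it. Meanwhile, favorable-risk AML can need six months or more to emerge, so these mice may simply have died too soon.

I would report both samples as inconclusive, with probable lymphoid outgrowth, and withhold them from passage or release. I would stain the culled animals' marrow, spleen and ossicles for CD3, CD19, CD34 and CD117, testing sorted populations for the patient's leukemic lesion and any B-cell expansion for EBV. If either lymphoid outgrowth is confirmed, I would restart from original vials magnetically depleted of both CD3 and CD19 cells and allow the full thirty weeks.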